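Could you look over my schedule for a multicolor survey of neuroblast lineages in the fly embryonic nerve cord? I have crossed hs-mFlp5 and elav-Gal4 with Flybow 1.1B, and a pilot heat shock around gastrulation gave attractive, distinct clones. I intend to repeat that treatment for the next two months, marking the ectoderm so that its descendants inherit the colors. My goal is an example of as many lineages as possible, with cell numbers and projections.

A colored clone contains only the descendants of the cell in which the switch occurred, and with these reagents that cell appears to be a neuroblast that has already delaminated. Often it has already divided once. Heating the embryo at gastrulation therefore does not reliably mark the ectoderm, and your schedule would leave roughly a fifth of the lineages, among those that delaminate late, poorly represented.

The main change is to run two cohorts, each from a one-hour lay at 25°C and each shocked once.

| Step | Early cohort | Late cohort |
|---|---|---|
| Stage at shock | 5–8 | 11 |
| Hours after laying | About 2.5–3.5 | About 6–7 |
| Hold at 14.5°C | 16–18 hours | 20 hours |
| Recovery at 25°C | 5.5 hours | 2 hours |

For both, begin with 28 minutes in a 37°C bath on sealed agar plates, and tune this until neighboring clones can be told apart. The cold hold restrains further recombination, and the recovery brightens the signal. Image living embryos at stages 16–17, placing each clone within the cortex and neuropil by the unswitched GFP.

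Keep a running table of lineage against cohort. Draw early lineages from the first cohort, because by stage 11 they have produced several cells that a new switch cannot reach. When a row stays nearly empty, shift the shock toward that neuroblast's delamination before imaging more embryos.

Report cell numbers as minimums, as first-born neurons and their axons will often be absent even after an early shock. Assign identities from cluster position and the projections that remain, then note the omissions against dye-labeled references. Complete lineages require DiI labeling of single neuroectodermal cells.

The timing of the switch has been deduced indirectly, and these windows may not be optimal or capture everything. Your table will show how well they serve you.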